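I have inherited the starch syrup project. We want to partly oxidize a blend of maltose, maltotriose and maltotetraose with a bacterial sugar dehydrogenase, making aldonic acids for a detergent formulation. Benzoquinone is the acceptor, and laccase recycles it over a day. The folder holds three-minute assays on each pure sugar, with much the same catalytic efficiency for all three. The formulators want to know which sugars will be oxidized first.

I could multiply each efficiency by its concentration and answer that they go together. But nothing in this folder made the sugars compete, and longer chains can be favored in a blend beyond what their constants imply. The evidence is thin, mostly semi-quantitative and from one fungal enzyme, and the cause is unknown. I need to watch our own enzyme choose.

1. I will run each sugar alone and all three together, in triplicate, starting with 5 mM of each and 0.2 mM benzoquinone in 10 mM ammonium acetate. The blend matters most, since even matching separate curves would not settle this.

2. I will use about 1 mU of dehydrogenase per micromole of reducing ends, with threefold excess laccase activity. The blend therefore gets three times as much of both enzymes.

3. I will sample at 1, 3, 7 and 24 hours, moving the times after a pilot. Fully converted samples cannot show who went first.

4. I will quantify all six compounds by hydrophilic interaction chromatography with evaporative light scattering detection, each with its own quadratic calibration. Complete oxidation with a suitable oligosaccharide oxidase plus catalase will supply acid standards.

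5. For quick screening, I can use negative-mode electrospray with ammonium chloride. Each deprotonated acid lies 20 m/z below its sugar's chloride adduct, and peak heights give acid/(acid + sugar). That can read some 20 percentage points high around halfway, so I must calibrate it against chromatography.

6. I will check that sugar plus acid stays constant at each length. A stray hydrolase cutting maltotetraose would look like a preference.

7. From the fractional conversions f, I will calculate ln(1 − fA)/ln(1 − fB) for each pair and compare it with their kcat/KM ratio, allowing for both errors. Simple competition keeps it constant. If it drifts, I will test added acids.

Meanwhile, I will tell the formulators that the individual efficiencies are similar, but longer chains may still go first.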